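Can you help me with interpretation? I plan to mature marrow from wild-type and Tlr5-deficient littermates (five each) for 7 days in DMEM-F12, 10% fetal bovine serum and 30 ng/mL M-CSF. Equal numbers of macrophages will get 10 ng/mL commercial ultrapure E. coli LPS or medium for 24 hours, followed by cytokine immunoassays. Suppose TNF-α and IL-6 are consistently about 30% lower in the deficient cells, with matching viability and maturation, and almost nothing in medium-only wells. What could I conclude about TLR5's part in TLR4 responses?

Using littermates, equal cell numbers and matched viability and maturation makes it unlikely that the deficient cultures simply contain fewer or less developed macrophages. The quiet medium-only wells show that the difference lies in the induced response.

Attributing that response to TLR4 depends on the stimulus, since flagellin in the LPS could give wild-type cells an extra signal through TLR5. It would have to supply nearly a third of their cytokine output, though. Ultrapure LPS is re-extracted to remove protein, and even a generous 1% contamination, all of it flagellin, would give only 0.1 ng/mL at your dose. Mouse marrow-derived macrophages make little TNF-α or IL-6 in response to far more flagellin than that, whereas 10 ng/mL LPS stimulates them strongly through TLR4. Contamination is therefore not a credible explanation for a gap of this size.

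A consistent reduction in both cytokines across five mice per genotype points to a real, partial effect, with about 70% of the response surviving the loss of TLR5. Secretion at 24 hours does not reveal which step is affected, so it would not establish that the receptors interact physically or that TLR5 binds LPS.

You could conclude that TLR5 acts as a positive modulator of TLR4-driven TNF-α and IL-6 production in these macrophages: it is needed for the full response at this dose and time, but TLR4 can still signal substantially without it.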